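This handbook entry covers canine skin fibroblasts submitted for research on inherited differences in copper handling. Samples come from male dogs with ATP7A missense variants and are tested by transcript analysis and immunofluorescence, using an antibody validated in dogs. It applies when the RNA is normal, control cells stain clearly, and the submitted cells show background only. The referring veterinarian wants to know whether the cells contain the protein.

1. Perform a Western blot before answering. Staining reveals native ATP7A mainly where it is concentrated, so cells with plenty of scattered protein can appear empty.
2. Load healthy and ATP7A-deleted lysates alongside, in equal amounts. They establish normal abundance and identify the specific band.
3. Report an undiminished band as protein present without Golgi accumulation. Suspect this first when RNA is normal, but verify each case, because the expectation comes from limited human data.
4. Investigate degradation only if the band is reduced, since the image alone cannot demonstrate loss.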